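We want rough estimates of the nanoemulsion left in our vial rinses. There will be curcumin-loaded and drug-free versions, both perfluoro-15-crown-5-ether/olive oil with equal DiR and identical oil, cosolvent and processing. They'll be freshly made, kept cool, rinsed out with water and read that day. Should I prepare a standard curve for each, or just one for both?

A shared curve assumes that the cargo leaves the reporter alone. Where an added chemical suppresses the readout, you underestimate what's there, much as high peroxide doses darken a luciferase sensor although the DNA damage signal it detects is present.

That takes a susceptible reporter. DiD is one: curcumin lowers its fluorescence in these droplets despite the large spectral gap. You are using DiR, which stays essentially unchanged with this very drug and carrier, and your emulsions are otherwise matched.

One curve will serve for your estimates. Resuspend the drug-free emulsion, dilute it twofold in water to cover the range of your rinses, and read everything at 750/780 nm with the same gain.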